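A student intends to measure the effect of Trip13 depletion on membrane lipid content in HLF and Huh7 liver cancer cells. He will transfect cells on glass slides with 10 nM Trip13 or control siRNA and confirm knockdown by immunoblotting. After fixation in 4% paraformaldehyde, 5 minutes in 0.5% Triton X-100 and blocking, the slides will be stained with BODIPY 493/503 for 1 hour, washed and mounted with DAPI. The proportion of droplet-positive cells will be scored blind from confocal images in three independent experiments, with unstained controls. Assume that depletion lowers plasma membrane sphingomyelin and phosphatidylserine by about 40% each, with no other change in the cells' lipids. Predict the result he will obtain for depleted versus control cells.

The prediction depends on which lipids your dye reports. BODIPY 493/503 is a hydrophobic dye that partitions into the neutral cores of lipid droplets, which consist mainly of triacylglycerol and cholesteryl esters. Sphingomyelin and phosphatidylserine are polar bilayer lipids, and the dye recognises neither. Any faint membrane staining is nonspecific and doesn't enter a score of droplet-positive cells. Losing membrane lipids could in principle accompany a diversion of fatty acids into droplets, but here we are assuming that no other lipids change.

The Triton step is a second problem. Paraformaldehyde crosslinks proteins and leaves most lipids unfixed, so five minutes in 0.5% Triton X-100 will extract much of the membrane lipid and can shrink or remove droplets. It could lower the proportion of positive cells, but with identical droplets to begin with, it should do so about equally in both groups. Leaving it out would preserve the droplets better, but would not make the dye report the plasma membrane.

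You should therefore find about the same proportion of droplet-positive cells in depleted and control cultures, in both HLF and Huh7, although the two lines may differ from each other. That will happen despite good knockdown and a real 40% fall in both membrane lipids, so it would be wrong to conclude that Trip13 has no effect on membrane lipid content.

To detect the change, use mass spectrometry lipidomics with internal standards, ideally on a plasma membrane fraction because internal membranes would dilute the difference. For imaging, use a non-lytic lysenin- or equinatoxin-derived probe for surface sphingomyelin and an expressed Lact-C2 fluorescent reporter for inner-leaflet phosphatidylserine, without detergent. Annexin V on intact cells would only report phosphatidylserine exposed on the outside. Keep BODIPY, without Triton, if you also want to ask about neutral lipid storage.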